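Dear student,

Anyone building a bacterial sensor would suppose that plenty of activator makes for a clear signal. With the activator BjaR, however, a large surplus turns on the reporter even when the chemical to be detected is absent. Cutting production sharply improves the contrast. What carries over to other fields is that many copies in a weakly active state can imitate a highly active one. Now to your experiment.

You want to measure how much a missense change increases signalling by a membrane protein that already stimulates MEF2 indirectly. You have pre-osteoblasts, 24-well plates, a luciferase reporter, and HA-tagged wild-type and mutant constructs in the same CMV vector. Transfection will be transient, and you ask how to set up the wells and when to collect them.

You too will be trying to distinguish lesser from greater activity while making the protein in bulk. Your wild type is like BjaR without its inducer, and your mutant like BjaR with it. As protein accumulates, the contrast can shrink, in your case probably because some downstream step saturates. By 24 hours, a difference of about threefold can be gone, and you would report that the change does nothing.

The sensor builder weakens translation, but your expression starts at transfection, so you can simply stop early. Use 100 ng each of effector and reporter, and lyse about 9 hours after adding the mix. The indirect pathway is no reason for delay, although that time rests on limited evidence, so go somewhat later if signals sit near baseline. If cells allow, also titrate at 24 hours, doubling from 6 ng and equalising DNA with neutral plasmid. Take your ratio where both variants are induced and still rising, and immunoblot for equal abundance at that same time and dose.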